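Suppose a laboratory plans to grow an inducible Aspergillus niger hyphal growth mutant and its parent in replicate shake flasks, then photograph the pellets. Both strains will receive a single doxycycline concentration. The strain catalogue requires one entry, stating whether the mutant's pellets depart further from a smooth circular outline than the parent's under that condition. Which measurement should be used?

Use morphology number, and compare the flask means between strains. The score reaches 1 for a smooth circle and decreases with elongation or raggedness, which is just what the catalogue asks about.

It can mislead when doses are ranked for recovery. In one inducible A. niger mutant, declining solidity offsets improving aspect ratio as the dose rises, although the score still separates mutant from parent. Here there is only one concentration and no recovery to rank. Enter the difference in mean morphology number, with its confidence interval.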